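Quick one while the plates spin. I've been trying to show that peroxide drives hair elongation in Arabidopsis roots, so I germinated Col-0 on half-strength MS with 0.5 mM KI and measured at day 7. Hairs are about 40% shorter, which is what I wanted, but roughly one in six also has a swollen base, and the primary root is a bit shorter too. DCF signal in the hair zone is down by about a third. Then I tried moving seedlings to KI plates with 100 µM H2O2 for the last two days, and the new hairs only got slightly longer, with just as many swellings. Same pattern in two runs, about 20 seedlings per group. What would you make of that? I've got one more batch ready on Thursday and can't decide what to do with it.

My best bet is that iodide toxicity is mixed in with any peroxide effect, given the swellings and shorter primary root. Real peroxide depletion could also disturb hair walls, but DCF is too nonspecific to settle that. The weak rescue says little, because iodide and the iron in MS both consume peroxide, so much of it was probably gone early.

On Thursday, I'd use an independent scavenger. Move four- or five-day-old seedlings grown without KI into liquid half-strength MS with catalase at about 500 U/mL, boiled catalase, or no addition. Include KI at 0.1, 0.25 and 0.5 mM alongside. Photograph the root tips at transfer, then score length and swellings in newly formed hairs after 6 and 24 hours.

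If active catalase shortens hairs without swellings, that supports a role for extracellular peroxide and points to the swellings being an iodide side effect. If it reproduces both, peroxide loss probably explains both. No effect is less conclusive, since catalase penetrates walls poorly.

If the batch is already on KI, transfer it to KI-free medium with 0, 10 or 50 µM fresh peroxide, keeping some on KI, and look for recovery beyond washout alone.

Days on KI can also shift superoxide, though the direction varies: it can rise in petals but fall in stressed roots. Before crediting peroxide alone, stain a few seven-day KI and control roots with nitroblue tetrazolium to check yours.

Your fallback is rhd2, which lacks the NADPH oxidase needed for hair elongation. It makes a useful DCF control too, so order seed now.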